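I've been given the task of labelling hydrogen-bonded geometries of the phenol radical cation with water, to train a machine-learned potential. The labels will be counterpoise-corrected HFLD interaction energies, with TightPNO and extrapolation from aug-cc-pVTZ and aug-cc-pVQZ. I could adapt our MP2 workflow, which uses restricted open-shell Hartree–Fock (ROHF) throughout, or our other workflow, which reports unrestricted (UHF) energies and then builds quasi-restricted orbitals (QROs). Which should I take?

Most people would first ask whether the basis is large enough, and the extrapolation takes care of that. Less obviously, one option appeals because it has a good record in a different calculation. Such a record belongs to the whole combination of approximations. Move one component into a new combination and its advantage can vanish or reverse.

The component here is the reference energy. For aromatic radical cations bound to water, MP2 strongly favours ROHF, but HFLD typically errs by about half a kcal/mol with ROHF and by less than half as much with UHF. Perhaps spin polarization makes the difference. Neither that explanation nor a general direction of error is established, so I couldn't repair the labels with a constant shift. The potential would learn their errors faithfully, and a low training loss would tell me nothing about them.

I'll take the second workflow. HFLD needs a restricted determinant for dispersion alone, and the QROs provide it. Each label will be the counterpoise-corrected UHF interaction energy plus that dispersion, and I'll make sure the parser doesn't pick up the QRO reference energy. I'll store ⟨S²⟩ for the complex and the cation beside every label. If I find strong contamination, treating a departure of about 0.2 as cause for concern, I'll compute ROHF and QRO totals too. A representative DLPNO-CCSD(T) calculation comes before the full run, especially if those totals disagree.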